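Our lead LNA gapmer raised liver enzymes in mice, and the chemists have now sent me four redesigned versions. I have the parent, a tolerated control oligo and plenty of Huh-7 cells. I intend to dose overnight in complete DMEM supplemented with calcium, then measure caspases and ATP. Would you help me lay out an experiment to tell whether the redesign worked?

Build the experiment around making the parent's toxicity visible. In ordinary DMEM, parent and redesigns may all look mild, because glucose lets hepatoma cells keep producing ATP when their mitochondria are injured. Galactose largely removes that escape.

1. Combine 43.55 mL glucose-free DMEM with 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂. Oligo brings this to 50 mL, giving 10% serum, 10 mM galactose and 9 mM added calcium. Prepare a glucose counterpart too.
2. Test all six oligos in a dilution series reaching 2–3 µM.
3. Extend the exposure to between two and five days, since cell loss takes about three.
4. Express blank-corrected readings relative to undosed cells in the identical medium.
5. Require healthy undosed galactose cultures and a clear gap between the parent and the tolerated control.

Favor redesigns that retain knockdown yet resemble the tolerated oligo in galactose. Predictive accuracy has not been established, so your choice still needs confirmation in mice.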